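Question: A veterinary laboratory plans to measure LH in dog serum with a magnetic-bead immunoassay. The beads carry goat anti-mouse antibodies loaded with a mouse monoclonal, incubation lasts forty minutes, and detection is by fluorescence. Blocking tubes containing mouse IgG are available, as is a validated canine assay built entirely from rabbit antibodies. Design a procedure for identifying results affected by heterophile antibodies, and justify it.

Model answer: The design should first ask whether anything added to the specimen is a target for the assay's reagents. If so, comparing treated with untreated material measures the additive's own effect together with any interference removed, and the two cannot be separated on that assay alone.

Mouse IgG from the tubes is a target for these beads. The same combination probably underlies a problem in human LH testing on Beckman Access/DxI analysers: blocking changes most results very little, yet inflates a substantial minority 2- to 40-fold, although those sera stay stable on Roche. This justifies suspecting sporadic false highs in dogs, which could be misread as an LH surge, but does not establish them.

The laboratory should investigate doubtful results first by running untreated serum in the rabbit assay, allowing for the usual bias between methods. The tubes should be used only after treated and untreated aliquots, including several interference-free controls, have been compared in both assays. Ratios should be plotted logarithmically, with the proportions doubling and halving reported, because a median conceals occasional large errors. A fall into agreement indicates probable interference, whereas an increase restricted to the bead assay suggests a blocker artifact and must not be issued as corrected LH.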